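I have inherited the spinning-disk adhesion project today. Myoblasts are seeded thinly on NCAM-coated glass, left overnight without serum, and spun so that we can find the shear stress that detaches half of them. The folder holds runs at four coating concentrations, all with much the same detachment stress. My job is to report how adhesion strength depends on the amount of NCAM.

What are these cells gripping by morning? They may have laid down their own proteins, masking NCAM at every dose. Findings on this differ between labs, so I'll spin cells on bare glass to check.

Above all, I need the background made nonadhesive with polyethylene glycol (PEG). I'll apply PEG-silane between hexagonally arrayed gold dots, then tether NCAM by a membrane-proximal His tag to nickel-loaded linkers on the gold. Spacings from 30 to 140 nm will set the dose. I'll compare detachment stresses only if PEG-only disks remain essentially cell-free overnight.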